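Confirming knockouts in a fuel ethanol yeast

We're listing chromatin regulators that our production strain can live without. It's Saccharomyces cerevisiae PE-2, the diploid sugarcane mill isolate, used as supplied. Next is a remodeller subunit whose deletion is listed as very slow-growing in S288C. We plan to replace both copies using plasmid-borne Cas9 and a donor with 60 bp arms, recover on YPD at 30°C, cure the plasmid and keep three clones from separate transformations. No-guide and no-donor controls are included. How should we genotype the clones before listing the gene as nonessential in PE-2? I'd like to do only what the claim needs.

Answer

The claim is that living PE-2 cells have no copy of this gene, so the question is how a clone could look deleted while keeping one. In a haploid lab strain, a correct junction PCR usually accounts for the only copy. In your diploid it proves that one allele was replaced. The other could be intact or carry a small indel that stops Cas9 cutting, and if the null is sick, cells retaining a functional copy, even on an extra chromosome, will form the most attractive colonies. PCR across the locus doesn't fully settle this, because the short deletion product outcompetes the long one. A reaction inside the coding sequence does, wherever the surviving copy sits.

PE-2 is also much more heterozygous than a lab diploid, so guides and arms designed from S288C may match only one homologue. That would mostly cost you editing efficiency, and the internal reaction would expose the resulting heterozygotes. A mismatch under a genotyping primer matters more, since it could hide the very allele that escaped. That heterozygosity raises a second question, which is whether the survivors still have it. Repair of a Cas9 break can make a chromosome homozygous far beyond the target, without changing copy number or any PCR band. If the deletion is lethal or nearly so in PE-2, which its S288C phenotype makes plausible, you could recover only cells whose newly homozygous alleles let them cope. Repeating the transformation repeats that selection, so matching clones wouldn't show that the original strain can live without the gene. How often this happens is unclear, but it bears directly on your claim.

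I would use flanking and internal PCR to choose the three clones, then sequence their genomes alongside the immediate parent and a control edit made with the same procedure. Follow the parent's heterozygous sites along every chromosome, especially the targeted one, and look for stretches where one allele disappears. List the gene as nonessential under your conditions if the nulls keep parental heterozygosity without other suspect changes. If they have all lost large stretches, report only that the deletion is viable in that changed background.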